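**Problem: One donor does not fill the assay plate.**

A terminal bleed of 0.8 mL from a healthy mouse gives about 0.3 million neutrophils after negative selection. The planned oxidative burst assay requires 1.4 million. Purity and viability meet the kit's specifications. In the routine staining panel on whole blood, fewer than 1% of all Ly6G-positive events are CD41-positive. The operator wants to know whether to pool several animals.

The number of cells in the final tube is the product of the blood volume, the circulating neutrophil concentration and the fraction that survives selection. In mice, that last term is often reduced by platelets bound to the neutrophils, probably because the aggregates leave with the unwanted cells. Where they are common, depleting the donor's platelets before bleeding can improve recovery, whereas slow spins clear only unbound platelets.

Here the staining rules out that cause. CD41 marks platelets, and almost none of the neutrophils carry it before selection. Depletion would rescue next to nothing and would expose the animals to a bleeding risk. Pool untreated donors as follows.

1. Calculate yield as purified neutrophils divided by blood volume. Here, 0.3 million divided by 0.8 mL is 0.375 million per mL.
2. Divide the cells required by the product of yield and volume per mouse. This gives 1.4 ÷ (0.375 × 0.8), or about 4.7, so plan on five donors. Allow a sixth if your bleeds often run short.
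3. Under your approved protocol, bleed the mice terminally into anticoagulant in one session. Mix gently, record the volumes and reject any clotted sample.
4. Pool the blood and count neutrophils in an aliquot. Keep CD41 in the panel to confirm that this batch resembles the earlier blood.
5. Run the kit promptly, scaling the reagents as the manufacturer directs. Split the sample if it exceeds the capacity of the magnet.
6. Count the product and divide by the starting neutrophil number to obtain recovery. If this is poor, review red cell lysis, reagent ratios and transfers.
7. Check purity and viability, then load the plate. Treat each pool as one biological replicate.

Reconsider platelet depletion only if later batches show both frequent aggregates before selection and poor recovery afterwards.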